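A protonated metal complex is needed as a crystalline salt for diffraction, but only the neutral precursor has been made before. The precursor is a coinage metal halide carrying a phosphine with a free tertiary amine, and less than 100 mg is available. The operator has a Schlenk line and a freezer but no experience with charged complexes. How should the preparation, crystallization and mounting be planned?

Protonate the precursor in 10 mg portions with one equivalent of an acid suited to the metal, and crystallize the salt directly by vapour diffusion. Gold usually tolerates non-coordinating acids well. With silver they can precipitate the metal halide, and copper(I) is both labile and air-sensitive, so start with an NMR-scale trial and reserve at least half the material.

Dissolve each portion in 1 mL of dry dichloromethane under nitrogen, wrap the flask in foil and cool it in ice. Slowly add HBF₄ etherate as a freshly diluted solution, since the neat volume is only a few microlitres. It is corrosive and can release HF, so use a fume hood. Stir for 15 minutes, precipitate with ether, wash twice and dry briefly. Triflic acid is a good alternative if the anion proves disordered.

For a silver chloride complex, try one equivalent of HCl in dioxane at −78 °C first. Chloride appears to keep silver on phosphorus as an ammonium/P–AgCl₂⁻ zwitterion, so decide whether that structure would serve. It may decompose above about −50 °C and may not be isolable, so check its stability by cold NMR and keep crystallization and mounting below its limit.

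Check for an NH signal, downfield shifts of the protons next to nitrogen, and a phosphorus shift still consistent with coordination. Salts are much less soluble than their precursors, so an immediate solid may be product. Test it in CD₃CN before discarding anything. If the metal halide has dropped out, try a milder acid such as pyridinium tetrafluoroborate, or coordinate the preprotonated ligand to a halide-free metal salt, accepting a different complex.

For crystals of a stable salt, filter solutions of 2 to 3 mg in about 0.3 mL of acetonitrile, acetone or dichloromethane into small vials, and stand each in a closed vessel of ether. Leave them dark for several days, moving clear ones to −20 °C. Hexane tends to make salts oil out. If oils persist, dilute further, seed, or change the anion.

Take the crystals to the diffractometer in their mother liquor. Transfer a few into perfluoropolyether oil, loop one about 0.1 to 0.3 mm across, and put it straight into the 100 K stream. Ask the crystallographer to locate the NH hydrogen and check its contact with the anion.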